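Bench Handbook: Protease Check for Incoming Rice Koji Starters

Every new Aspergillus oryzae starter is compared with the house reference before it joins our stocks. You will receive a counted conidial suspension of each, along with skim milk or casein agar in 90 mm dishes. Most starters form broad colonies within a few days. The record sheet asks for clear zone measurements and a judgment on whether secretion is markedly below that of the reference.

Most newcomers read the plates directly from the incubator and, if the rims are thin, try a day earlier. Both readings can mislead. This mould can grow over its halo as it forms, and young colonies have released little enzyme. Allow ten days, and take particular care over step 4.

1. Use plates of equal depth and one nitrogen source, without nitrate. Depth affects zone size, and nitrate can suppress a weak producer's halo.
2. Spot about 1,000 conidia per plate, in replicate, so that all strains start alike. Include the reference and an uninoculated plate as controls.
3. Incubate for 3 days at 30 °C to build up enzyme. Outline and photograph each colony so that later growth can be detected.
4. **Bag the plates against drying and refrigerate them at 4 °C for 7 days.** The colony essentially stops, but its protease keeps diffusing and digesting, which lets the halo emerge. Give every plate the same time, since zones keep widening.
5. For unfamiliar starters, run a pilot and photograph it during refrigeration. Confirm that outlines hold, the reference clears beyond its edge, and the blank stays opaque. Continued spreading makes the method unsuitable. If too little agar remains free, shorten step 3 for all strains.
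6. On day 10, flood casein plates with 0.4 M trichloroacetic acid to precipitate intact protein and end the assay. Wear gloves and goggles, as it is corrosive.
7. Enter colony diameter C, outer clearing diameter H, and halo width, (H − C)/2. Keeping both diameters lets readers see differences in growth.
8. Confirm any apparent deficit in culture supernatant at the working pH and temperature. A missing halo does not prove that protease is absent, and refrigeration may favor mobile or cold-active enzymes.

This schedule rests on limited evidence, so do not reject a starter over a small difference. Rankings on rice may also differ from those on agar.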